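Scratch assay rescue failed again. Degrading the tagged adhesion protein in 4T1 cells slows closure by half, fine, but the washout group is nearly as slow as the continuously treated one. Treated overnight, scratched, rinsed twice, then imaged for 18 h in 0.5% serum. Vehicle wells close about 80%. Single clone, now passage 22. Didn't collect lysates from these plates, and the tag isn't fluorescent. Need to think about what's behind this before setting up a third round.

My best bet is that the protein didn't come back in time. Without lysates, I can't call this a failed rescue yet, because I don't know that there was any protein to do the rescuing. The possibilities, likeliest first:

- Degrader carried over. Two rinses after an overnight dose is a light washout. I should use the lowest effective dose for about six hours, wash three times for five minutes in warm complete medium, and change it again an hour or two later. If this is a super-degron with iberdomide, I'd try about 10 nM first and check depletion and recovery by blot, since after 100 nM or more the protein can rise briefly and fall again despite a second wash.
- Resynthesis was too slow. The protein has to be remade and assembled into adhesions, and 0.5% serum won't help. Recovery needs to happen in full serum before I scratch.
- The protein returned, but migration lagged. A night without it could leave adhesions and matrix needing longer to recover, which also calls for a shorter pulse and a longer gap.

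First I'll reanalyse the existing images for closure speed in three-hour windows. If the washout wells accelerate late, the endpoint is hiding a partial rescue.

Then I'll run one blot before any more scratches, comparing the old and thorough washes, each in 0.5% and full serum, at 0, 6, 18 and 48 h, with vehicle controls and at assay confluence. If washing makes the difference, it's carryover. If serum does, it's probably synthesis, though serum also helps draw out drug. If protein is back by 6 h under the old conditions, the lag is downstream.

For round three, I'll scratch only once protein is near vehicle level, provisionally 24 to 48 h after washout. All arms get the same washes, confluence and time in low serum, with drug replaced in the continuous arm. I'll lyse sister wells at scratching and at 18 h.

The clone and passage are lower on my list, since vehicle wells close well. If protein recovers and migration still doesn't, I'll treat parental 4T1 cells to check for an off-target effect, then repeat with an earlier vial and a second clone.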